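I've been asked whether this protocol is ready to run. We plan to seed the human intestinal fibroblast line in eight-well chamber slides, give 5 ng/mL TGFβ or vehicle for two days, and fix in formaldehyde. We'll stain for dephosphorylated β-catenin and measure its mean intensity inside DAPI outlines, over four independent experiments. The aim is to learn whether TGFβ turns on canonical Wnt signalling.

What bothers me is that the groups may differ in a second quantity that feeds the readout. Whenever that happens, the group with more of it gets credit for a property it may lack. I remember this from learning tasks, where picking the poorer option counts as exploration. Once the rewards swap, people with strong habits keep picking their old favourite and look adventurous.

My second quantity is the cell's overall stock of β-catenin. If that grows, the nuclei will brighten without taking any larger share, and I'll announce activation in error.

So it isn't ready. TGFβ can increase β-catenin right across a fibroblast while canonical transcription stays off, and the dephosphorylated form rises too, so this antibody won't protect me. I'll add total β-catenin and whole-cell stains, subtract each compartment's secondary-only background, and divide nuclear by cytoplasmic mean in every cell. I'll also include APC knockdown beside non-targeting siRNA. Both knockdown and TGFβ can brighten nuclei, but knockdown lifts the ratio while TGFβ can nudge it down. Since other labs report mixed results, I'll check our answer with AXIN2 expression in matched serum.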